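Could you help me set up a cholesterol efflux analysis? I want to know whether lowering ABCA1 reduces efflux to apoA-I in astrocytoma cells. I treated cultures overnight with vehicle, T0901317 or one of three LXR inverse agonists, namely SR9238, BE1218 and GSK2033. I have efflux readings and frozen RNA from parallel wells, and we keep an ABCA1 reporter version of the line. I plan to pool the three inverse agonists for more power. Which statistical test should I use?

Before choosing a test, establish which treatments lowered ABCA1. A shared label and scaffold do not settle that, because relatives can recruit different coregulators. BE1218 can partially activate the astrocytoma ABCA1 reporter, whereas GSK2033 and SR9238 suppress it. Pooling them could cancel a real efflux effect.

Run reporter curves in your efflux medium with the same exposure time, including vehicle and T0901317. Start at or below 1 µM to limit reporter artefacts. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and assign groups from the signed value at the dose you used. Negative compounds are suppressors, positive ones are inducers, and differences within replicate error stay unranked. Confirm the directions with your frozen RNA and check viability. SRC1 coactivator recruitment to LXRβ by TR-FRET can corroborate an inducer, but take the size of induction from cells.

Then compare efflux with vehicle for each compound, and plot it against measured ABCA1. Keep BE1218 separate as a provisional intermediate inducer. The evidence for that is limited and disputed, so your own measurements should decide.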